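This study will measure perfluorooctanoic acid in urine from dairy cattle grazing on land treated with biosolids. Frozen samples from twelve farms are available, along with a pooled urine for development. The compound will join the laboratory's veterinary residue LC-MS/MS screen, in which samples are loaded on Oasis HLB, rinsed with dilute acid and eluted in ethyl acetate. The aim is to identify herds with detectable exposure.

Sorbent selection will precede the choice of fortification levels. This procedure can lose most of certain acids despite recovering established residues, making exposed herds appear negative. Because supporting evidence is sparse, HLB and Bond Elut Plexa will each be tested with blanks and triplicate cattle urine aliquots fortified before and after extraction. Recovery will equal 100 × before area / after area, with labeled analogs used where background exists. All residues will be included, since Plexa can lose polar neutrals that HLB recovers. Large losses will prompt a change of sorbent or eluent.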